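Numbers learned on one kind of subject make me expect the next kind to be more similar than it is. That connects today's two readings.

A newer calcium indicator responds better to single nerve impulses, yet can give smaller peaks during visual stimulation. Frames miss its brief flashes, and it probably accumulates less signal. Old amplitude norms therefore flag healthy mice.

In young rats, slow cortical waves change sign deeper than in adults, because the middle layers' currents are undeveloped. Shrinking adult coordinates to suit a smaller brain only increases the miss.

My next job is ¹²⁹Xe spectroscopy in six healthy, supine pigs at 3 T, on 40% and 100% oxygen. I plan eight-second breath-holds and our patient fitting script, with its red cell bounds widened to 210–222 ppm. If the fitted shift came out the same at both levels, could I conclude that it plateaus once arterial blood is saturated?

The script is my inherited norm, and widening it by guesswork resembles rescaling the adult coordinates: I'm still anchored to the original. Any peak below 210 could be pinned at that boundary. Both estimates would be too high, and I'd have manufactured the plateau I expected.

I couldn't derive the pig values from those readings. Unlike ours, their red cell shift decreases with oxygenation, apparently going from about 209 to 207 ppm over my range despite saturation. The evidence is slight and the hemoglobin explanation unproven, but both values lie outside my bounds.

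So I'll take starting values from my own averaged spectrum and reset the bounds around them. I'll report separation from the membrane peak, which should remain near 197 ppm. With oxygen order randomized and 20 minutes per level, I'll measure arterial oxygen pressure before each scan and regress the shift on that.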